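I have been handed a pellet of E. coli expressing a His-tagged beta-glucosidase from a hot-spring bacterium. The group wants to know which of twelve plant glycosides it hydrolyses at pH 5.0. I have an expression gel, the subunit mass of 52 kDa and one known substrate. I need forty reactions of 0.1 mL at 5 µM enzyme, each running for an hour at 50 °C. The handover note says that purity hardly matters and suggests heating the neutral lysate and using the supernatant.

What I need is enzyme that stays dissolved at pH 5.0, and surviving heat at neutral pH would not establish that. A heat-enriched preparation can largely precipitate in acid, and I could end up listing good substrates as negatives. The evidence is slight and concerns a different enzyme, so heating might pass a pilot here. Still, I already have the tag, and an unheated purification is quick.

1. I will calculate my requirement as mg = µM × mL × kDa / 1000. That gives 5 × 4 × 52 / 1000, or 1.04 mg, and I will make extra for checks and losses.
2. I will lyse in 0.1 M Tris pH 8.0 with 1 mg/mL lysozyme and 0.1 mM PMSF for an hour at 37 °C, then clarify.
3. I will skip the heat step, bind the protein to a little cobalt or nickel resin and wash with neutral buffer.
4. I will elute in a small volume of 10 mM phosphate, 50 mM NaCl and 25 mM EDTA at pH 7.4, since acidic elution can lower recovery. EDTA brings stripped metal along and is unsuitable if my enzyme needs a chelatable metal. In that case I will use about 240 mM imidazole, and either desalt or test for interference with detection.
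5. I will acidify only as I assemble the reactions. The eluate also buffers, so I must measure the final pH.

Before committing the batch, I will hold an aliquot at 5 µM, pH 5.0 and 50 °C for an hour. I will centrifuge it, compare supernatant and pellet by SDS-PAGE, and confirm hydrolysis of the known substrate. A protein reading from the neutral stock cannot replace this check. If the enzyme stays soluble and active, I can start on the twelve glycosides.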